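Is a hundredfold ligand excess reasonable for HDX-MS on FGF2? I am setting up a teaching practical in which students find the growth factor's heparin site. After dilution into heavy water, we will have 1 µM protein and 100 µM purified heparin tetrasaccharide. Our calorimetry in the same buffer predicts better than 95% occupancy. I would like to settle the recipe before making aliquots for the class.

The word that matters is "tetrasaccharide." Four sugars span roughly one FGF2 site, so your excess is appropriate. Unfractionated chains can carry many proteins at once, which may produce protein-wide protection and poor digests. For those, you would titrate starting from about one chain per five proteins.

Your fragment has no room for that pileup. Keep 100 µM during labeling, run matched ligand-free samples, and compare uptake normally. Heparin results are not uniform across labs, so try one deuterated aliquot before class and check for localized protection and intact coverage.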